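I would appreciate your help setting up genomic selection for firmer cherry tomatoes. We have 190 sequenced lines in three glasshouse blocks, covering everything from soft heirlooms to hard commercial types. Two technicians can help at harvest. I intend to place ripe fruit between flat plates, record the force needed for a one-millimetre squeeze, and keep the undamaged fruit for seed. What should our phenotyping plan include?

Add two hand ratings, because the plates may confound skin with flesh and weaken the genetic signal. Calibrate your technicians together on nine-point scales, rubbing for skin strength and gently squeezing for flesh firmness. Rate fruit on harvest day, after the plate reading, and model each trait separately, allowing for technician and date.

This advice rests on limited strawberry evidence, so test it in tomato. Compare all three traits for heritability and cross-validated genomic prediction, and select on the two ratings unless the plates prove at least as good on both.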